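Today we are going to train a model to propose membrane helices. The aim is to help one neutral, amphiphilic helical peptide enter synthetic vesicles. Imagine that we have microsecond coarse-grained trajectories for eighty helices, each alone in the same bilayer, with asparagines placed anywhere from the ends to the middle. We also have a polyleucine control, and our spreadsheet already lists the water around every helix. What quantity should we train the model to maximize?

If you reward water, your model will learn to park asparagines at intermediate depth, where hydration peaks. Yet crossing generally gets easier all the way to the midplane. Polar residues there lower the density of lipid tails while staying dry, so your labels would penalize the most promising designs.

Fix the labels first. Drop helices that stop spanning the membrane. For the rest, average the tail beads within 2.0 nanometers of the helix sideways and 0.5 nanometers of the midplane vertically. Subtract that from the control's average. This deficit is your main target. To separate close candidates, use excess water over the control, counted within 2.5 nanometers sideways and 2.0 vertically. Expect small differences, perhaps a few percent, and prefer deeper residues when replica noise hides the order.

Could you blend both numbers into one reward? You could, but only after calibrating against your own barriers. This is an unvalidated score, and experience in other labs is mixed. Before training, compute barriers for a few leaders and the wettest helix, and see whether your labels hold up.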